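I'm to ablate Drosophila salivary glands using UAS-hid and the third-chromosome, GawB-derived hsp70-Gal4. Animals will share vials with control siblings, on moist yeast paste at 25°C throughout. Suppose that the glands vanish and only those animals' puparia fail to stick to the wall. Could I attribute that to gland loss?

Damp walls are the usual objection, but the controls share those walls.

I am trusting one driver to define a tissue, and selectors can catch unadvertised populations. The macrophage marker F4/80 also labels dendritic cells in cold-exposed brown fat, probably inflating apparent macrophage division. Likewise, AB1, C147, T155 and 34B leave no survivors with hid, probably through expression in vital organs.

That problem requires activity outside the glands. This particular line, unheated, shows reporter signal only in the glands in all three instars, and allows glandless larvae to pupariate on soft food. Heat could induce it elsewhere, but we'll stay well below 30°C. I'll run the cross as written, and attribute poor adhesion to losing the glands, which make the glue.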